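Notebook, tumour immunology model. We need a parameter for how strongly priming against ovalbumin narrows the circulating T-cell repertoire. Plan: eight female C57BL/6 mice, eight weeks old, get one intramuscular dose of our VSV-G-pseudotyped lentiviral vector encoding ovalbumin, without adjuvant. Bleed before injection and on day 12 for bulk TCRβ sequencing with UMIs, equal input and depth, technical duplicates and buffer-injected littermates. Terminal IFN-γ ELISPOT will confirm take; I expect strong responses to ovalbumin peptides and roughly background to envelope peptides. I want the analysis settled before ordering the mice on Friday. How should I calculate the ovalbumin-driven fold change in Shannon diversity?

The arithmetic is manageable. Shannon entropy is already logarithmic, so a ratio of entropies makes a poor parameter. I want its exponential, the effective number of clonotypes. Sampling depth biases that number, but equal input, a common UMI count and duplicates cover this reasonably. Ageing, bleeding and injection injury are shared with the buffer littermates, so those should cancel too.

The harder part is calling the change ovalbumin-driven. Relative to buffer, these mice also receive VSV-G, capsid and other virion proteins, and probably material from producer cells and serum. Those proteins need not be encoded to be presented, and the particles enter dendritic cells and can provide their own innate stimulus. Bulk TCRβ sequencing counts every expanded clone regardless of specificity, so I risk crediting ovalbumin with the response to its vehicle.

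Would the ELISPOT rescue that attribution? I wrote that envelope responses should be near background, but VSV-G is a foreign, immunogenic protein delivered on a particle, and one dose could well prime against it. Even blank envelope wells would say nothing about Gag, carryover proteins or cells that make no IFN-γ. Nor can spot counts be subtracted from an entropy. I think a vector response is likely, though I cannot predict its share of the narrowing, and no analysis of the present groups can separate it.

So Friday's order gains eight randomised littermates to receive the same vector without ovalbumin, prepared in parallel and matched for particle dose by p24. For each mouse I will subsample to a common UMI count, compute entropy with natural logs, average the duplicates and subtract baseline from day 12. The fold change will be the exponential of the mean change in the ovalbumin group minus that in the empty-vector group, with the subtraction done before exponentiating and the confidence interval calculated across mice. A value below one will then mean additional narrowing from encoding ovalbumin in this vector, and that is the number the model gets.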